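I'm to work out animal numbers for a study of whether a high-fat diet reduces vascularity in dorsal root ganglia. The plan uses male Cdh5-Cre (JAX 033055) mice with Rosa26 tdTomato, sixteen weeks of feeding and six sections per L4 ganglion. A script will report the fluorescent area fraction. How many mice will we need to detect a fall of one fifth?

Before estimating variance, I notice that nothing except the reporter tells the script what a vessel is. Lineages often share a marker, and if the unintended one is abundant it can dominate the measurement. Immunologists meet this when T cells carrying a Rorc reporter swamp the rare innate lymphoid cells they meant to count. Agreement between animals doesn't reveal the error.

My abundant bystanders are neurons. This driver recombines in nearly all dorsal root and nodose sensory neurons, probably from fleeting promoter activity in the embryo, while leaving sympathetic stellate neurons alone. Red area would overstate vascularity and dilute any real vessel loss. Shrinking neurons could even pass for disappearing vessels. I would be powering the study on the wrong quantity.

So I'll first take several untreated adults, stain their ganglia for NeuN and CD31, and count red neurons, with reporter-negative littermates for autofluorescence. I'll redefine the outcome as the area of CD31-positive tubes, average sections within each mouse, and use that between-mouse variation for a provisional sample size. If we still want a genetic label, I'll request Tie2-Cre (JAX 008863), which spares these neurons, and keep the vessel stain because it labels blood lineages too.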